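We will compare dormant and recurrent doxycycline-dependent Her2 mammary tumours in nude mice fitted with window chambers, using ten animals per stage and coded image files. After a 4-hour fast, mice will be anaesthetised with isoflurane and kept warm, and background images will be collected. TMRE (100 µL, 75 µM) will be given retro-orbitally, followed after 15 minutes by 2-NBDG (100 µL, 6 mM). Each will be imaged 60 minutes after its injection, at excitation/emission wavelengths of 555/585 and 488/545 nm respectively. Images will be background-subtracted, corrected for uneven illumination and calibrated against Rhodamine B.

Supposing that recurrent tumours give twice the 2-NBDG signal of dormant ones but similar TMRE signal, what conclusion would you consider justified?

Two probes sharing one animal could distort each other's signals. Optically, 488 nm excites TMRE only weakly and little of its emission falls at 545 nm, while 555 nm barely excites 2-NBDG. To create a twofold difference, bleed-through would have to be large and differ between stages, which is implausible when TMRE signals are similar. Energy transfer is also unlikely to be substantial, since TMRE concentrates in mitochondria and 2-NBDG is largely cytosolic.

Biological interference would require one probe to alter metabolism or the other's uptake appreciably. The TMRE dose is only 7.5 nmol, roughly 0.3 µmol/kg, and the 0.6 µmol of 2-NBDG is small beside the circulating glucose pool. TMRE also has 15 minutes to distribute before 2-NBDG arrives. With identical doses and timing in both groups, any residual interaction is unlikely to create the contrast or conceal a large TMRE difference.

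Recurrent tumours might instead receive more probe, or fill more of the imaged depth than small dormant lesions. However, imaging at 60 minutes allows much of the free 2-NBDG to clear, and a twofold advantage in delivery or tissue volume would tend to raise TMRE as well. Similar TMRE argues against this being the main explanation, although the probes' kinetics differ and some contribution remains possible.

The justified conclusion is that recurrent tumours take up and retain about twice as much 2-NBDG, consistent with greater glucose uptake, without a detectable change in TMRE-reported mitochondrial polarisation. This supports a more glucose-avid state at recurrence with membrane potential maintained. It does not establish doubled glycolytic flux or unchanged respiration, because 2-NBDG is an uptake proxy and similar potentials can accompany different rates of oxygen consumption.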